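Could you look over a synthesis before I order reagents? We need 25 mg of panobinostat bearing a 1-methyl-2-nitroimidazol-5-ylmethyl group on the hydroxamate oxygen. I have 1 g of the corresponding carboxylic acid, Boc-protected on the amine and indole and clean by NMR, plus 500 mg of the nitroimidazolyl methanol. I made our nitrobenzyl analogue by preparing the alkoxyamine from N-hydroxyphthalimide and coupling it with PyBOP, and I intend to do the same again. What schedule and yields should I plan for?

Change the route so that you build the protected hydroxamic acid and attach the mask afterward. The alkoxyamine you would need this time is unstable, and your nitrobenzyl experience will not transfer. How quickly and why it decomposes are unsettled, so using it cold or fresh is no assured fix. You may worry about N-alkylation, but with both Boc groups in place the O-alkyl product forms in good yield.

Treat these equivalents as initial suggestions.

1. Stir your acid with carbonyldiimidazole (1.5 equivalents) in dry THF at room temperature for one hour. Add hydroxylamine hydrochloride (2 equivalents) and continue for 18 hours. Budget for 50–65%.

2. In parallel, turn the nitroimidazolyl methanol into the chloride. It is a potent alkylator, so use a hood and avoid all contact.

3. Treat a small portion of the hydroxamic acid with sodium hydride (1.0–1.1 equivalents) in dry DMF at −5 °C for 20 minutes. Add the chloride (1.0–1.1 equivalents), allow it to reach room temperature, and stir for 18 hours. Plan on 70–85%. Never heat this mixture or run a large batch, because thermal runaway is possible.

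4. Examine that pilot before committing more. One mask adds 139 Da and two add 278 Da, so cut back both reagents if you see the latter. The N- and O-linked isomers weigh the same, so confirm that carbon NMR places the methylene on oxygen and that ferric chloride no longer gives a color.

5. Deprotect with trifluoroacetic acid and triisopropylsilane in dichloromethane for about an hour at room temperature. Reversed-phase HPLC should return 50–60%.

6. Look for free panobinostat by analytical HPLC, since even a little lowers apparent hypoxia selectivity.

Allow a week or two. At roughly 20–30% overall, you have ample acid. These yields rest on narrow experience, and sodium hydride may not be the best base, so let your pilot guide you.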